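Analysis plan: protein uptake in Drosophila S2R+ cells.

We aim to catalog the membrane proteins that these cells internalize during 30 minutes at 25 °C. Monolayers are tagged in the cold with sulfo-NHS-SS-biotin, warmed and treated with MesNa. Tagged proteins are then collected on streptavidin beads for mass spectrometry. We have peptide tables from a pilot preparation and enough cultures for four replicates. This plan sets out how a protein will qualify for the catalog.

We will first measure how much label survives stripping in cells that were never warmed, and compare it with uptake. Detection alone cannot qualify a protein, because the beads also collect anything left biotinylated on the surface.

Fixed, permeabilized cells will be stained with fluorescent streptavidin for flow cytometry. After removing the unlabeled baseline, the residual r is the never-warmed, stripped signal divided by the unstripped total. Uptake f is the warmed, stripped signal minus that control, divided by the same total. We will cross-check r on a nonreducing blot against dilutions of unstripped lysate.

The contaminating share is r(1 − f)/[f + r(1 − f)]. It approaches half whenever a protein's uptake is as small as the residual. If it threatens our slower proteins, we will include step 3 below. Cells will stay at 0–4 °C, and PBS will contain calcium and magnesium.

1. Chill for 10 minutes. Strip three times in darkness, for 10–20 minutes each, with fresh 300 mM MesNa in 50 mM Tris pH 8.6, 100 mM NaCl, 1 mM EDTA and 0.2% BSA.
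2. Rinse, quench for 10 minutes in darkness with 5 mg/mL iodoacetamide in PBS, and wash.
3. Mask intact cells for 30 minutes with 25–50 µg/mL free streptavidin in PBS with 1% BSA. Wash five times so that none remains to bind internal biotin.
4. Lyse for 20 minutes in reductant-free RIPA and clear at 18,000 × g for 10 minutes.
5. Dilute 1:4 in PBS with protease inhibitors, capture, wash with detergent and high salt, and elute with 150 mM MesNa in PBS with 0.1% Triton X-100.
6. Subtract an identically processed never-warmed control from each peptide, admitting only proteins well above it.

Residuals differ among laboratories, and support for masking is limited. We will therefore titrate it in fly cells until the cold control matches unlabeled cells without dimming intracellular staining in warmed cells.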